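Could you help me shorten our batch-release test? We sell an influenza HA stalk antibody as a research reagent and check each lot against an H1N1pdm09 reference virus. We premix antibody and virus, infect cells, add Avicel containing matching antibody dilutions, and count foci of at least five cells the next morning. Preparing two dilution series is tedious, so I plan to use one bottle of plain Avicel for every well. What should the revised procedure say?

Keep the antibody in the Avicel and try cutting the premix instead. Your foci form through spread after entry, and blocking that spread can account for most of a stalk antibody's potency. With plain overlay, a good lot could look around ten times weaker.

Adsorb virus alone for one hour at 37°C, then replace it with overlay containing antibody at full final concentration. This shortcut has narrow support, so run your reference lot in triplicate with antibody throughout, in the overlay only, and washed out. Switch if overlay-only reproduces your current EC50 within replicate variation.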